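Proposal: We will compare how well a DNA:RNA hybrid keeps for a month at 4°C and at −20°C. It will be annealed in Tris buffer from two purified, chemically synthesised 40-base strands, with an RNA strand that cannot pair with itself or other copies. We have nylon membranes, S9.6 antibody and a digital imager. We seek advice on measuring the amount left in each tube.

Review: The natural choice is a dot blot, which assigns all antibody signal to a single species. That overestimates the target when other recognised material is present. In bacterial genomic DNA, double-stranded RNA can survive RNase A, bind S9.6 and even mimic rescue by RNase HI, so those samples need RNase III and RNase H digests.

This interference requires RNA paired with RNA. Your tubes contain nothing from cells, and their only RNA cannot form such duplexes, even if it separates from its partner. The competing material is absent.

An ordinary S9.6 blot will therefore serve. Spot equal volumes from replicate tubes directly onto one membrane, beside a dilution series of freshly annealed hybrid. Image below saturation, and estimate the fraction remaining at each temperature from that series.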